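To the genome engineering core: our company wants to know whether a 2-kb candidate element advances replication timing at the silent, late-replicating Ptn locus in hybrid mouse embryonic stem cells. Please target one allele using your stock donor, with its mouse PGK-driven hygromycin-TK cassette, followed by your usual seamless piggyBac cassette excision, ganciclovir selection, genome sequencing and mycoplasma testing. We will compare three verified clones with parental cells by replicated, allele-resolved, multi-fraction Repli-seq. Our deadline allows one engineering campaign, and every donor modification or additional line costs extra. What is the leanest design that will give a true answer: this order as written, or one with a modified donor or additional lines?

The result at stake is earlier replication of the targeted Ptn allele, so the design must exclude whatever else could advance it. The strongest rival is the selection cassette. An active PGK promoter driving transcription in a silent, late domain could shift timing by itself, and comparison with parental cells would credit that shift to the candidate. Here, however, the cassette is removed before measurement. Seamless piggyBac excision leaves no promoter or recombinase site, so a cassette-only line taken through the same process would simply recover the parental sequence.

Ganciclovir survival alone would not prove removal, because TK could be silenced or mutated, and the excised transposon could reintegrate elsewhere. Genome sequencing, already in the order, detects retention and reintegration alike. A chromatin memory of earlier transcription is conceivable, but it would have to persist without its cause through the many divisions of clonal expansion, in all three clones. That is too remote to justify another line.

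Clonal variation and natural timing differences between the two haplotypes could also mimic an effect. The untargeted homolog controls for the state of each culture, the parental profile reveals any existing allelic asynchrony, and agreement among three clones makes random drift unlikely. A neutral spacer would test whether any 2 kb of DNA suffices, but so small an addition is unlikely to advance a domain hundreds of kilobases long through length alone.

A negative result would also be interpretable. Sequencing confirms that the element is intact, and replicated, allele-resolved, multi-fraction profiles should reveal a moderate shift without dilution by the other allele. The element might need partners elsewhere, but the question concerns its action at Ptn.

Place the order as written, with the stock donor and no additional lines. Three verified, cassette-free clones compared with parental cells are very likely to show truthfully whether the element advances replication at Ptn.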